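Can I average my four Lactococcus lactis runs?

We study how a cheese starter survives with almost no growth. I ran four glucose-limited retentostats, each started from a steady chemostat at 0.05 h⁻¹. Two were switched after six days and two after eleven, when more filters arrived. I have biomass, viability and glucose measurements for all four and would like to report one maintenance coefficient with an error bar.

Best answer: Analyze the pairs separately first. Multiplying dilution rate by hours gives 7.2 volume changes for one pair and 13.2 for the other. Both exceed the usual five, but that rule concerns medium washout and cannot guarantee equal adaptation to scarcer glucose.

Fit each biomass curve using qS = μ/YXS + mS, where qS is uptake per viable biomass, μ is growth rate, YXS is maximum biomass yield and mS is maintenance. Account for death, since the filter retains dead cells. Report maintenance and viability alongside each run's chemostat duration.

In recombinant Komagataella phaffii, extending a slow chemostat by around a week can roughly double later maintenance and reduce survival. That evidence is limited and does not establish an effect in your bacterium or at your faster rate. Your pairs offer a first check, although the filter deliveries also differed. Confirm any gap with replicated runs at both durations.

Next time, fix a minimum and maximum duration for all runs, and delay inoculation until the filters are in hand.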